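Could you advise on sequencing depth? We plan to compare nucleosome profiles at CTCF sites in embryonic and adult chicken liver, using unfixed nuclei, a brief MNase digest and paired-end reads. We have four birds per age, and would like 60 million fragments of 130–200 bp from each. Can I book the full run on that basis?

Your budget assumes that everything in one size interval is one thing, but different species can land together on any single axis. On an ion-exchange column, sugar chains extended with alternating neutral and charged units can emerge with their starting material and be mistaken for it.

In mammalian cells, bound CTCF sites can give 122–137 bp fragments, probably partly from factor complexes, inflating apparent nucleosome signal. Reports are mixed, and in chicken this is only a suspicion.

Sequence a pilot and plot length against distance from the motif. If a central cluster appears, budget depth on 162–188 bp fragments for flanking nucleosomes, discard 138–161 bp, and follow 122–137 bp separately. Reserve tissue from both ages for CTCF and H3 ChIP, since fragile nucleosomes may contribute centrally.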